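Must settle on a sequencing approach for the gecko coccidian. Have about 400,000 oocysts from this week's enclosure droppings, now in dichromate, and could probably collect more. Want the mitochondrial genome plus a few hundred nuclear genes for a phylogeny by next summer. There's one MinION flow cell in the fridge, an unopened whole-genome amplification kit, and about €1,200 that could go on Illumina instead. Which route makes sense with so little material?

Go with Illumina on unamplified DNA. Assuming a genome of around 50 Mb, 400,000 sporulated oocysts hold roughly 170 ng, and even 10 to 20% recovery is plenty for a low-input library. A fragmented assembly should still provide the mitochondrion and hundreds of genes.

1. Aerate in shallow 2 to 2.5% dichromate at room temperature and check sporulation. Continue until about five weeks after collection, since fresh preps can give very few parasite reads and host and bacterial DNA probably decays during the wait. That timing is for chicken Eimeria and may not suit yours, so inspect weekly and extract sooner if the oocysts deteriorate. Photograph and measure the oocysts, looking for mixed species or passengers from feeder insects, such as Adelina. Keep collecting, ideally from one gecko.
2. Take half, wash out the dichromate, then sieve and float. Clean with about 1 to 2% hypochlorite for ten minutes on ice and wash well. Test a small aliquot first, since some reptile oocysts have fragile walls.
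3. Beat with 0.5 mm glass beads in short bursts until microscopy shows broken sporocysts. Digest with proteinase K, purify on a micro column and quantify by Qubit. Far more DNA than the oocysts could hold suggests contamination. Confirm identity by sequencing 18S or COI.
4. Have a library made from 5 to 20 ng with minimal PCR, and pilot about a million read pairs if possible. Bacterial contamination is your main risk, and poor mapping to chicken Eimeria alone may only reflect divergence.
5. Order 20 to 30 million 150 bp pairs, giving about 60 to 90× if half are parasite. The fraction can be much lower, so adjust to the pilot. On a shared run, that should leave money for a second attempt, but get a quote.
6. Assemble with SPAdes, remove contaminants and use BUSCO's coccidian set to select single-copy genes. The mitochondrion should appear as a high-coverage contig of about 6 kb.

Open the amplification kit only if repeated collections yield under about 1 ng, because it introduces uneven coverage and chimeras. The MinION becomes attractive if you can get several hundred nanograms of long DNA and want better contiguity. Since flow cells age, a better use now is sequencing long-range mitochondrial amplicons, which would also give you an early tree.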